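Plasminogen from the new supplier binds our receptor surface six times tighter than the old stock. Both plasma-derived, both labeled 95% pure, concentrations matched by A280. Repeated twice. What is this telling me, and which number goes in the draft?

My best bet is that the stocks contain different proportions of Glu- and Lys-plasminogen. Plasmin clips the native, closed Glu form into the more open Lys form, which binds many receptors more tightly. Both can pass as 95% pure, and A280 won't distinguish them.

Check both datasheets, then work through these:

- Run the stocks side by side on a reducing 8% gel, ideally with Glu and Lys standards. Lys-plasminogen is about 8 kDa smaller, and I'd expect more of it in the new stock.
- Test for plasmin with a chromogenic substrate. It can convert plasminogen and clip your receptor, exposing C-terminal lysines that add binding sites. If present, repeat with aprotinin on a fresh surface.
- Look for residual lysine or aminocaproic acid in the old stock, which would compete, and aggregates in the new one, which add avidity. SEC into the same buffer addresses both.

Neither number should go in as the affinity yet, and don't average them. Report the value for verified Glu-plasminogen if your claim concerns the circulating protein, naming the form, supplier and lot. If the other stock proves to be Lys, report both, since that preference is a useful result. If the draft can't wait, give both as apparent KDs and state that they depend on the preparation.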